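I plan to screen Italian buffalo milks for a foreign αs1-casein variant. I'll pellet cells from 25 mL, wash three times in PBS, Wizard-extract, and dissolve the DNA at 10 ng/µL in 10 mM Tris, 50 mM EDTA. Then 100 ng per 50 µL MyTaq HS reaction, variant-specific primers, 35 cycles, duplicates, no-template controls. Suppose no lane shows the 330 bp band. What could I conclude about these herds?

The obvious reading is that none of the milks contains the variant at a detectable level, which would be consistent with purely Italian herds. That requires the reactions to have been capable of amplifying it.

The DNA buffer is the difficulty. At 10 ng/µL, 100 ng means adding 10 µL to each 50 µL reaction. This dilutes the 50 mM EDTA only fivefold, leaving 10 mM. MyTaq buffer supplies about 3 mM magnesium, and EDTA binds magnesium tightly, one to one. With roughly a threefold excess of chelator, almost no free magnesium remains, and the polymerase cannot work without it. Every sample reaction would fail, whether or not the variant was present.

Nothing in the plan would reveal this. Duplicates share the same buffer and would fail together, and no-template controls are expected to be blank anyway. The PBS washes come before the EDTA is added, and extra cycles cannot rescue an inactive enzyme. Even a positive control would mislead if it were dissolved in water, because it would amplify while the samples remained inhibited.

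The fix is to dissolve the DNA in 10 mM Tris with no more than 0.1 mM EDTA, which contributes a negligible 0.02 mM to the reaction. Existing extracts can be cleaned on a column, or ethanol-precipitated, washed well and redissolved. Each extract should then be shown to amplify a buffalo sequence common to all animals. Known variant DNA, spiked at a low level into a sample extract, would confirm that the specific primers work and indicate the detection limit.

As written, the blank gel would say nothing about these herds, because EDTA would have stopped the PCR. Only after repeating the screen with clean DNA and working controls could a missing 330 bp band be reported as the variant not being detected.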